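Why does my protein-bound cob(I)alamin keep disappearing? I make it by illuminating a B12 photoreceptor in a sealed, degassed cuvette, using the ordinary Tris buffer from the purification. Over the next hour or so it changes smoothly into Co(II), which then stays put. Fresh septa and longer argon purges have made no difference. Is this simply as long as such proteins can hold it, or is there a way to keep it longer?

Try phosphate next. The photoreceptor CarH loses Co(I) more quickly in Tris than in phosphate under anaerobic conditions, so your hour may partly belong to the buffer. Tris being the weaker proton donor does not make it safer.

Your stable Co(II) also argues against a serious leak. In CarH, oxygenated buffer gives Co(III) almost instantly, and air oxidises Co(II) within minutes. Trace oxygen is still possible, but more purging cannot test the buffer.

Desalt thoroughly into 50 mM sodium phosphate with 100 mM NaCl at pH 7.5. Measure that sample alongside one in Tris, keeping pH, ionic strength, temperature, degassing and light exposure equal. Watch 388 nm for Co(I) and 475 nm for Co(II). For an exponential trace, fit A(t) = A∞ + ΔA·exp(−kt) and compare the half-lives, ln(2)/k. If they differ, see whether adding Tris back speeds the decay in step with its concentration.

The evidence comes from just one protein and the mechanism is unsettled, so nobody can promise you a particular gain. Quote whatever you obtain together with its buffer conditions.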